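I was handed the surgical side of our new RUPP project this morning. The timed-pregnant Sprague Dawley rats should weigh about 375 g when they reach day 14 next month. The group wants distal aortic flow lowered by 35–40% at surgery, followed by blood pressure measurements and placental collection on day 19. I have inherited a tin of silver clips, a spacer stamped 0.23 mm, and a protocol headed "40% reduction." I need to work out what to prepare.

My first question is what that heading refers to, since it gives no vessel, quantity or time. My own target has all three: the distal aorta, volume flow, and the minutes after placement. I can only borrow a size that was calibrated on those terms.

That rules out the inherited spacer. A 0.23 mm opening is close to an occlusion, and I should expect it to take away about 85% of the flow. A fall in pressure is a different measurement, and the milder tissue deficits seen after several days probably reflect compensation.

I will get a 0.43 mm spacer as my first candidate, with 0.38 and 0.48 mm on either side. The basis for 0.43 mm is dated and fairly slim, so I need pilot dams and a transit-time probe before committing the cohort.

On the table, I will expose the aorta between the renal arteries and the iliac bifurcation and fit the probe downstream of where the clip will go. Once anesthesia is steady, I will record for ten minutes, clip, and record for another five. Each animal gets her own percentage, calculated as 100 × (1 − mean flow after / mean flow before). In other words, I want 60–65% of her baseline to remain.

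If less remains, I go wider, and if more remains, I go narrower. I must keep those moves small, because gap and flow are not linearly related. Heavier dams or a different make of clip would mean calibrating again.

My follow-up sheet needs columns for hindlimb function, live fetuses and arterial pressure. I should also warn the group today that moderate restriction may not raise pressure as conventional RUPP does. If they later decide to replicate that model, I will use the old spacer and call the restriction severe.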